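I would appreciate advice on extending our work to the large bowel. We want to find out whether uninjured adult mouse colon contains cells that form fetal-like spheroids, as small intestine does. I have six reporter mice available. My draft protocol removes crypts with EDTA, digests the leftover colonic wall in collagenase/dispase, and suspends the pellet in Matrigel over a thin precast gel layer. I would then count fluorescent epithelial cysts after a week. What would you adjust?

Suspending the pellet in Matrigel is the natural choice, but with the equivalent small intestinal digest it fails in well over half of mice. A blank colon culture would therefore tell you little. Your precast layer does not fix this, since the cells remain held in gel and get no period of attachment to its surface.

Keep the base layer, using 150–200 µL per well of a 24-well plate, but deliver the washed cells in 250 µL of liquid EGF/Noggin/R-spondin medium. Wait an hour at 37°C so they can adhere. Only then should you aspirate gently and seal them under 100–150 µL Matrigel. When that has gelled, add 500 µL medium with 10 µM Y-27632. Borrow the small intestinal feeding schedule initially, withdrawing growth factors after two days.

This usually rescues establishment from small intestine, but the advantage has not been shown for colon. Plate half of each digest your original way, with identical media, to find out. Finally, passage any cysts until the mesenchyme is gone, because ordinary organoids can also look cystic beside it.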